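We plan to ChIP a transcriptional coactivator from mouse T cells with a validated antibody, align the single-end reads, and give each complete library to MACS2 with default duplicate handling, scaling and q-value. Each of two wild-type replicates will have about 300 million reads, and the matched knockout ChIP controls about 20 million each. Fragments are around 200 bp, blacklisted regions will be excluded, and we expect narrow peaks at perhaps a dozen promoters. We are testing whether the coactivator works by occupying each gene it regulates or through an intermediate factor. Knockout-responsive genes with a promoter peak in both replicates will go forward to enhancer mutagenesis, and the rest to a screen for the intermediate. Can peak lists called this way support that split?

The knockout is the right control for antibody background, and blacklisting removes the worst artefacts. But your split also treats a missing peak as evidence of indirect regulation, so sensitivity matters as much as specificity.

At first sight, 300 million reads looks ample. With 200 bp fragments and about two billion mappable bases, background coverage could reach roughly 30-fold. However, MACS2 by default keeps only one read per position per strand, so a single-end pileup cannot exceed about 400. Even your strongest site can then stand only about 13 times above background, and compression begins well below that ceiling.

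Default scaling then shrinks the ChIP signal about fifteenfold to match the knockout. Because this happens after duplicate removal, background becomes about 2 and the ceiling about 27. Is that enough? With only a dozen true peaks, the default q-value needs a p-value near 10⁻⁷, meaning a pileup of about 14 over ordinary background. But MACS2 takes the highest of its local background estimates, and the shallow knockout is both noisy and far from saturation. If open promoter chromatin or chance raises that estimate to 6 or 7, the threshold approaches the ceiling itself.

Strongly occupied promoters could therefore be missed, and requiring both replicates compounds the loss. Those genes would enter your screen for an intermediate that they may not need. Scaling the control upwards would merely amplify its noise, while subsampling the wild type before duplicate removal would relieve the ceiling but discard depth you need for weak sites.

I would not make the split from these default calls. Use --keep-dup auto so that the duplicate allowance rises with depth, and sequence the knockouts to comparable depth, preparing more library if complexity requires it. Then assign genes from the new calls, treating those without peaks as candidates for indirect regulation.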